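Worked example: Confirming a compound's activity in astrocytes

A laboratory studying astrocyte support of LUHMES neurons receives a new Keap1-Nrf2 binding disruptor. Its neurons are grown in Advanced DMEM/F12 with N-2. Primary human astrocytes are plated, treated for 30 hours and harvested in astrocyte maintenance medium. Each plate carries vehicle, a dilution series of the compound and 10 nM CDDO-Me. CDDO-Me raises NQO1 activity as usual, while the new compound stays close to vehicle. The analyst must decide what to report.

A flat response can mislead when astrocytes have been transferred into Advanced DMEM/F12-based neuronal medium. That medium can raise basal Nrf2 activity until Keap1-directed compounds have no room to act, and the remedy is to test another base, starting with Neurobasal/B-27. Here the astrocytes never left maintenance medium, so the neurons' medium has no bearing on the result. The normal CDDO-Me response also shows that induction was possible. The ordinary comparison with matched vehicle is appropriate.

1. Subtract the assay background and confirm that the rates lie within the linear range.
2. Normalize each rate to the protein content of its lysate. Review cell viability, since toxicity at high concentrations can obscure induction.
3. Calculate fold induction as treated activity divided by mean vehicle activity on the same plate. Do this for the positive control as well.
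4. Average technical wells so that each independent culture contributes one value per concentration.
5. Calculate the mean log fold induction and its confidence interval across cultures, then convert back to fold values and plot them against concentration.
6. Compare the intervals with the smallest induction that would be useful. If they exclude it, report no meaningful activity under these conditions. If they are too wide to decide, use the observed variance to plan further independent cultures.

Provided the cells were healthy and the intervals are narrow, the analyst should report that the compound did not appreciably induce NQO1 at the tested concentrations over 30 hours, in cells that responded to a reference activator. This conclusion does not establish that the compound fails to bind Keap1, because poor solubility, instability or limited cell entry could give the same result. Those properties are the sensible next things to examine. No comparison of media is needed to interpret these plates.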